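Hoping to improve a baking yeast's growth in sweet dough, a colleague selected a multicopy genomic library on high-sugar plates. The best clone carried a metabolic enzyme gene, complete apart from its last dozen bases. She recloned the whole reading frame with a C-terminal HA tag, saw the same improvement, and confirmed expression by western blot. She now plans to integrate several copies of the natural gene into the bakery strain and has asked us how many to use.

Choosing a copy number now would credit the natural enzyme with a benefit that it may not provide at all. Those last dozen bases include the stop codon, so the library protein ends wherever the vector next supplies one. The HA version also has an unnatural end. If that shared feature causes the improvement, the bakery strain could gain nothing from the planned integrations. A blot cannot reveal this, and neither could an empty vector or a premature stop control.

She should first read through both cloning junctions, verify the start codon, and translate to the first in-frame stop to list the missing and added residues. Next comes the decisive experiment. She should clone the intact, untagged gene from wild-type DNA into the library vector, keeping its native promoter and 3′ UTR. It belongs on the same high-sugar plates as the original clone, the HA clone and vector alone, because differences in medium can change the outcome. If it performs about as well as the original, she has grounds to start optimizing copy number.

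If it does not, the hit is still worth pursuing. She should reconstruct the precise library allele and also attach an unrelated tail to the complete enzyme, holding promoter and 3′ UTR constant. Improvement from both would mean that changing the end suffices without any one specific tail. Improvement from the library allele alone would call for separate truncation-only and extension-only constructs. Failure of the reconstruction would send her back to the remaining insert and its missing regulatory DNA.

To learn whether catalysis is involved, she should introduce known inactivating substitutions into both a working construct and the original clone. If the benefit disappears while protein abundance holds, activity is needed too.

She should report and integrate the exact allele that works. How often altered ends explain such hits is unknown, so her own plates must settle this case.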